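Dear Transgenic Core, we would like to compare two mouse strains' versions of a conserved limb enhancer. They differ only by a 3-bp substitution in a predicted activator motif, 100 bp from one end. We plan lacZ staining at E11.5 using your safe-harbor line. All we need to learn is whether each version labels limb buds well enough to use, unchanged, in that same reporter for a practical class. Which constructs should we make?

Your comparison involves a small change inside a larger cooperating unit, where failure can reflect collateral damage as well as loss of the part's own function. Substitutions can silence an enhancer that works with the whole region deleted, possibly because a disturbed complex inactivates the rest. Blank limbs would therefore not prove that an activator is required.

That could well happen with your variant, but it misleads only someone asking why staining is lost. You will use these exact sequences in this exact reporter, and a silent version is equally unsuitable for the class whatever the reason.

Send us just the two full-length versions, in the same orientation with the same promoter. We will stain them side by side and report expressing embryos out of all transgenics, with pattern and strength, so you can choose directly.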